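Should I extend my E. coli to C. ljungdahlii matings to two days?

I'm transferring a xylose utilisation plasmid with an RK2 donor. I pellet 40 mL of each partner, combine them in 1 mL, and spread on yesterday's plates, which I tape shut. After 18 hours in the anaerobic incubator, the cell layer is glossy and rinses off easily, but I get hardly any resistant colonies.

That glossy layer suggests your mating is still wet, which reduces transfer, probably by letting cells drift apart. Extra time under tape won't remove the water. Keep your generous cell numbers, but spread them in about 100 µL total. Use plates aged two weeks, or dried inverted and unsealed for one to two days at 37 °C, then made anaerobic. Skip the tape and let the layer dry completely over 12–20 hours. Evidence across strains is lacking, so compare transconjugants per recipient against your current setup.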